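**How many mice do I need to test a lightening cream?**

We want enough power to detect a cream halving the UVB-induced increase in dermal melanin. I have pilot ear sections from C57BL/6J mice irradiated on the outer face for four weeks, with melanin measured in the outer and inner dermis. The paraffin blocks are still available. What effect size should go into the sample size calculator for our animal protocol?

**Best answer:** Most people would subtract inner from outer and enter half of that difference. This could leave you badly underpowered. Repeated UVB pushes the shaded dermis below its normal melanin level, while the two faces together stay close to normal. With equal baselines and a conserved total, the difference is twice the real gain. Because sample size scales with the inverse square of the effect, you would request about a quarter of the mice you need.

Establish the real gain first.

1. Obtain matched, sham-irradiated ears. If your pilot had none, run a small one with concurrent UVB and sham groups. Stain and threshold them together.
2. Outline the epidermis and dermis on both sides of the cartilage. Record area fraction and melanin area per millimeter of ear length. Use the latter for planning, because it adds across faces and thickening does not dilute it.
3. Average by mouse, then calculate the outer and inner dermal means, E and S for UVB and E0 and S0 for shams.
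4. Estimate E/E0, S/S0 and (E + S)/(E0 + S0) with confidence intervals. Do this separately for epidermis.
5. Set your target difference to d = (E − E0)/2.
6. For 80% power at a two-sided 5% level, use roughly n = 16 × SD²/d² per group, where SD is the between-mouse standard deviation for exposed dermis. Try smaller values of d too, since pilots are imprecise.

Keep shams in the main experiment, and name the endpoint as exposed-face dermal melanin. There may be no increase in the dermal total for a cream to prevent.

Don't simply halve your existing difference as a correction. The shaded-side loss has been described by a single laboratory, and exact conservation is unproven. Your own S/S0 will show how much it matters at your dose.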